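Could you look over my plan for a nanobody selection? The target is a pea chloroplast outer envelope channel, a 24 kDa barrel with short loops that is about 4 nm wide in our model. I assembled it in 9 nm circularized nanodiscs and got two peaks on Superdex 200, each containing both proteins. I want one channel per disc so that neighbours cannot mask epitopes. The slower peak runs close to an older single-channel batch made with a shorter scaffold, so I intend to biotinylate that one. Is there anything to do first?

Hold on to both peaks, because the slower one may contain two channels per disc. Your scaffold is a closed ring, so a second channel gets in at the expense of lipid. That can produce a more compact particle that stays on the column longer. I would proceed in this order.

First, see whether a pair fits. Taking 2 nm off for the belt leaves a bilayer 7 nm across. Two channels need 8 nm, so expect a pair to distort the disc into an oval with little lipid.

Second, estimate the lipid count as N = 2(A − nP)/a. The enclosed area A is about 38.5 nm², the footprint P including the pore is 12.6 nm², a is 0.6 nm² per lipid, and n is the number of channels. You get about 86 lipids with one channel and 44 with two, or fewer after distortion. That trades roughly 30 kDa of lipid for 24 kDa of protein.

Third, make a working assignment. Half the lipid goes and the short loops add little bulk, so treat the faster peak as your single-channel material. The older batch does not argue against this, since two copies in a longer belt can elute with one copy in a shorter belt.

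Fourth, verify before selecting. The reversed order has thin experimental support and may not apply to your channel. Count barrels in cryo-EM class averages from each pool. Also run a gel with known amounts of both proteins and calculate n as twice the channel-to-scaffold molar ratio. Singles should give a ratio of 0.5 and pairs a ratio of 1. Total masses may be too similar to help.

Finally, image the older batch and check its diameter, lipid density and channel structure. Tight discs can shrink below their nominal size and may change the conformation your nanobodies would be selected against.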